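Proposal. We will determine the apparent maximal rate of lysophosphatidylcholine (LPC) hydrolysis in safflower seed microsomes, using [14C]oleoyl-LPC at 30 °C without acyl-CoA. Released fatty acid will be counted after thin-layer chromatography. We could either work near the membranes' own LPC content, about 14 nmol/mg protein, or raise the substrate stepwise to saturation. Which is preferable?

Review. The second option pushes a reaction hard, which often costs useful output. Vessels grown on chips, for example, stop carrying flow reliably when given too much medium from tumour cultures. With these microsomes, abundant LPC can make fatty acid the chief product in place of phosphatidylcholine, so studies of that division should match the native pool.

Such a shift misleads only if you want the balance at native substrate levels. You want the maximal rate of hydrolysis, which is defined at saturation, and a single low dose cannot supply it. Run the ordinary substrate series, take initial rates while fatty acid release is linear, and fit the plateau.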